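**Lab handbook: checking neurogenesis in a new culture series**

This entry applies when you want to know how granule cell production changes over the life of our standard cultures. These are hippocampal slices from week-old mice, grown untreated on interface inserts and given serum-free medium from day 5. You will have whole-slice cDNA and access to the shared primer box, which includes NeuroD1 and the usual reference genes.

1. **Choose doublecortin (DCX) as the target.** Add Hes5 if you have room. Do not use NeuroD1 for this job. Its mRNA changes little over two weeks, although the slices lose about nine-tenths of their granule cell production in the first. The reason is uncertain, but the mismatch is established.

2. **Harvest slices on the day you cut them.** This is day 0. Much of the decline happens within three days, so a baseline taken after the cultures settle hides it.

3. **Harvest again around days 3, 7 and 15.** Take replicate pools of four to six slices at every point. Pooling evens out differences between slices.

4. **Normalize to ribosomal protein S12, then to day 0.** The expected pattern applies to this reference gene.

5. **Read the direction only.** Both targets should reach roughly half by day 3 and a quarter later, which is milder than the real loss of production.

6. **Run fresh age-matched tissue.** Normal maturation could account for part of the decline.

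**Is this guaranteed to work?** It reliably shows the decline under our standard untreated conditions. There is no such assurance for other ages, species, media, reference genes or dentate-only RNA. Drugs are a particular problem: PSB 0739 preserves DCX for about a week without preserving the immature-cell reporter POMC-eGFP, and which to believe is unsettled.

7. **Validate any changed system.** Measure NeuroD1, DCX and Hes5 at days 0 and 7. From each day, give separate sister slices 10 μM BrdU for 48 hours, culture 14 more days, and count BrdU/Prox1 double-positive cells per dentate area. Adopt a transcript only if it follows a clear change in counts. If none does, or counts are flat, continue counting.

8. **Count newborn cells for every treatment claim.** Hes5 is no safe fallback under treatment, so reserve slices for BrdU when you plan the experiment.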